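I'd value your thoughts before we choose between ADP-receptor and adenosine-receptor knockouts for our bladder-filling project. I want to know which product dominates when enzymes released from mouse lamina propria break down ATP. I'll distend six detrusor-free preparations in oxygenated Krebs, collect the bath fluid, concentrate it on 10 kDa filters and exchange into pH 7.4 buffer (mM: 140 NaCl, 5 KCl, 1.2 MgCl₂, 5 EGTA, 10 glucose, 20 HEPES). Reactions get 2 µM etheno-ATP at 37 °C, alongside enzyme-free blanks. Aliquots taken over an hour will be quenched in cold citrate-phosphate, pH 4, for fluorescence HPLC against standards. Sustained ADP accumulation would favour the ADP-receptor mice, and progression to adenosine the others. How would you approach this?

Which product accumulates depends on the relative activities of several enzymes, so the preparation must preserve their balance. The 10 kDa filters should retain the relevant nucleotidases while removing endogenous nucleotides. Etheno-ATP is a reasonable surrogate, and at 2 µM any inhibition of 5′-nucleotidase by the triphosphate or diphosphate should ease as they are consumed. Etheno-adenosine largely resists deamination, which suits a test of whether adenosine forms. Cold pH 4 quenching is mild, and the blanks cover spontaneous hydrolysis.

The reaction buffer is more troubling, because it contains 5 mM EGTA and no calcium. EGTA leaves most of the magnesium free, so NTPDases, which accept either ion, should continue breaking down ATP, although their relative handling of ATP and ADP may shift. However, EGTA binds zinc very tightly, and both CD73 and alkaline phosphatase, the main routes from AMP to adenosine, depend on zinc. So do the ENPP enzymes that convert ATP directly to AMP. Exposure throughout buffer exchange and an hour at 37 °C could therefore weaken some steps while sparing others.

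The result would look convincing: ATP would disappear, blanks would stay clean and standards would resolve, while ADP or AMP lingered with little adenosine. That could favour the ADP-receptor mice because of conditions the tissue never experiences. Some tightly bound zinc may survive, so abundant adenosine would still be informative, but its scarcity would be ambiguous. Adding calcium afterwards would not reliably restore an enzyme that had lost its zinc.

One change is warranted. Split each concentrate before buffer exchange, putting half into the planned buffer and half into the same buffer without EGTA and with calcium matching the Krebs solution, and base the knockout choice on the latter. It is fairly likely that chelation would distort the product profile, though less certain that the distortion would reverse the decision.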